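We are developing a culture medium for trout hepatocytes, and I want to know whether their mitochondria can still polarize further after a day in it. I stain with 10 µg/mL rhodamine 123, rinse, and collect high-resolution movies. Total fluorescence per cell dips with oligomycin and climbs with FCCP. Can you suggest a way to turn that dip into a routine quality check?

Validate the dip first. Oligomycin can make mitochondria fainter without hyperpolarizing them, dragging the cell total down. This is known in insulinoma cells, so your hepatocytes need their own check.

High-pass filter a movie and use its maximum projection over time to select nuclear areas that mitochondria never cross. Read their unfiltered intensity, minus background, relative to baseline. Base your quality check on that cytosolic proxy, which should fall with hyperpolarization and rise with FCCP. Plot filtered mitochondrial intensity too. If it sinks while nuclei hold level, your dip does not demonstrate increased potential.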